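An ecologist seeing a forest score of 40 would naturally take it for forty per cent forest. According to today's reading, it can also mean that the source maps disagree. Disagreement spreads the score thinly across habitats, so species from badly mapped places appear to shun nearly everything.

What I take from this is that a number can fall because the observation is poor, while the thing observed stays the same.

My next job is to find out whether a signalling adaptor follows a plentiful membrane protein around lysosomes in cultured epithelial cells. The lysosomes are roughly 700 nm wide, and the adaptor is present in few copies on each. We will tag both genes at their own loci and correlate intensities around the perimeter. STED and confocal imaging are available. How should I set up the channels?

Again I have a score that depends on how well each input is known, and the worst-known cases will tend to look least associated.

The adaptor is my badly mapped region. Scarce proteins on yeast peroxisomes dissolve into scattered STED dots, probably because few molecules are labelled and few photons collected. I suspect the same here, which would depress r and suggest that the adaptor ignores the marker.

The match fails at the remedy. Ecologists can turn to finer imagery, whereas finer resolution may leave me a recognisable location and a trace too sparse to correlate. I will give the membrane protein Halo, for denser labelling than SNAP, and use STED to define the perimeter. The adaptor gets GFP and confocal imaging, sampled along that line. A pilot against a Halo-tagged adaptor line should confirm its location by STED and show whether GFP really gives the more continuous, reproducible profile.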